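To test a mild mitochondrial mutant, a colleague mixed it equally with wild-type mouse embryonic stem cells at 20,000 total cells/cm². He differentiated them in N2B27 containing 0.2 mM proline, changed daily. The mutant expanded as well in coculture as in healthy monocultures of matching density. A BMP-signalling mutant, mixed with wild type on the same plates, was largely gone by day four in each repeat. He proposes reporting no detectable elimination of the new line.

His reading is sound. A negative result in this assay deserves suspicion when cells are seeded thickly or the medium lacks proline. Elimination needs extracellular proline to repress the stress response that sustains defective cells, and crowded wells probably use it up. A real loser can then look unaffected.

Here, however, the cultures were sparse and fed daily, and the established loser disappeared on the same plates. Competition was plainly working. Labs have had mixed results with density, so anyone running this assay should confirm that their own conditions permit elimination. His positive control has done that, and there is no reason to reseed at lower density or analyse spent medium.

He can finish the usual analysis. For each independent repeat, he should obtain fold expansion by dividing final mutant number by seeded mutant number, then report 1 − (expansion mixed / expansion alone) with a confidence interval. The BMP-signalling mutant belongs in the same figure. The statement that the new line shows no detectable elimination under these conditions can stand.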